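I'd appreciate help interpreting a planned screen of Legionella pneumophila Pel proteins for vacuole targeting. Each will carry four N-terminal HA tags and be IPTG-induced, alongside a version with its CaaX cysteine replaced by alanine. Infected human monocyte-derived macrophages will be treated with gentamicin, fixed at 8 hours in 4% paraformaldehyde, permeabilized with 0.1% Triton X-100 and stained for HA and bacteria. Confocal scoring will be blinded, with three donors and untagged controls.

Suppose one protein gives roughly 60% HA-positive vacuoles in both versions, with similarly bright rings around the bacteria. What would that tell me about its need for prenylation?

Replacing the CaaX cysteine removes the prenyl attachment site, so I'm asking whether anything could make a real dependence look like no difference.

I first consider whether the mutant might be expressed less well. That would matter if its staining were weaker, but here both frequency and brightness match. Hiding a major anchoring defect would take a coincidental, compensating excess of mutant protein, which seems unlikely with the same promoter and a single substitution.

Could I be seeing undelivered protein inside the bacteria? Untagged controls wouldn't reveal that. However, mild Triton after paraformaldehyde generally gives antibodies poor access to the bacterial cytoplasm, and such staining should follow the bacterial bodies rather than surround them. Rings favour delivered protein, and a tagged Dot/Icm-deficient strain would confirm this.

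I would conclude that this protein does not need prenylation to associate with the vacuole at 8 hours under these expression conditions. Something else, such as a hydrophobic segment or binding to a lipid or partner protein, is probably sufficient to hold it there. The native protein may still be prenylated, and the modification could still matter for its function or at other times.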